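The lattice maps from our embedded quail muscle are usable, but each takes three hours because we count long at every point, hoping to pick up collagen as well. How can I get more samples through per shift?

Set the exposure for the lattice alone and measure collagen separately. Muscle contains little collagen, mostly in the sheaths and tendon, so long counts inside the fibre bundles add little. Check your embedding medium too. Technovit 9100 can erase the collagen orders while leaving usable lattice peaks, and longer counting will not bring them back.

To find the shortest useful exposure, repeat one representative line at a half, a quarter and a tenth of your current time. Choose the fastest that keeps the uncertainty in spacing and orientation well below the differences you care about, and check it on your weakest sample. If a quarter works, three hours becomes about 45 minutes, provided motor and readout overheads are small. If they dominate, use continuous scanning where available.

Then spend ten or fifteen minutes on collagen at a few points chosen from a stained section or from gaps in the lattice map within the tissue. First sum your existing frames from such regions, using a narrow sector along the collagen direction. If no orders appear even then, drop the collagen search and use picrosirius red staining on sections instead, since missing peaks do not mean missing collagen. If you need its D-period, scan a formalin-fixed piece wet and unembedded.

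You can save more by outlining the tissue with a quick transmission scan and skipping empty embedding medium. Doubling the step in both directions cuts the points fourfold, which suits comparisons of average spacing, though you should keep fine steps where boundaries matter. Finally, mount several samples together and queue them, because changeovers soon become the bottleneck.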